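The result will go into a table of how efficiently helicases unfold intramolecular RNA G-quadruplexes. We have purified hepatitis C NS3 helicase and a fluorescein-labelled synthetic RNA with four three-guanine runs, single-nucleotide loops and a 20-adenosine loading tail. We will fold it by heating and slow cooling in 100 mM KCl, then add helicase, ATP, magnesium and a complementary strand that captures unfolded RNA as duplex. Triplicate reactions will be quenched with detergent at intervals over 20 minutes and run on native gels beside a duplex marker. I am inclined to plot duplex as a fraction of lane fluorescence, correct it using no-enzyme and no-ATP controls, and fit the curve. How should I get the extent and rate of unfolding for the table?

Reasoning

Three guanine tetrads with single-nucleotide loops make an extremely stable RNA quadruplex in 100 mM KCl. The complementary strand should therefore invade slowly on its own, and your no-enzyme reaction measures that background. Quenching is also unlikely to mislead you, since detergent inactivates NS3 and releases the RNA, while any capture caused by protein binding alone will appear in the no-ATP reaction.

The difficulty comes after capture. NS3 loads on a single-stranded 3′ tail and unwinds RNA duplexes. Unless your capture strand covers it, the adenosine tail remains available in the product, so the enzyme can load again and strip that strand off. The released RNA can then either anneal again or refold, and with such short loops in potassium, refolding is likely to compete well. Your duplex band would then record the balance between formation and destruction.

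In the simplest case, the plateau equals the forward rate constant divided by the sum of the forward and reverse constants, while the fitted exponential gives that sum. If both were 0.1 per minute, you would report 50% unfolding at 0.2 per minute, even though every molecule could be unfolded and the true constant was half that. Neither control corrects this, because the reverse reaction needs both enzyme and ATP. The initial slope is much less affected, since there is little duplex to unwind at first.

Even that slope, however, belongs in your table only if the duplex comes from intramolecular quadruplex. Does it? During slow cooling in potassium, guanine runs can also associate between strands. An intermolecular quadruplex would carry the same label and tails and yield the same duplex. Its opening would need enzyme and ATP too, so it would survive both corrections. If it held 30% of the RNA, you could see 30% product while the very stable monomer stayed shut. I cannot predict which form NS3 prefers, but a native gel separates them.

I would therefore measure loss of the intramolecular band itself. Identify it using folded RNA alone and RNA annealed in lithium, where the slower intermolecular band should fade. Express every species as a fraction of the whole lane, take the monomer's proportional decline as the extent, and fit that decline for an apparent rate. Label both as net values, since product unwinding could replenish the monomer. If it falls no further than in your controls, report no detectable intramolecular unfolding, however much duplex appears.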